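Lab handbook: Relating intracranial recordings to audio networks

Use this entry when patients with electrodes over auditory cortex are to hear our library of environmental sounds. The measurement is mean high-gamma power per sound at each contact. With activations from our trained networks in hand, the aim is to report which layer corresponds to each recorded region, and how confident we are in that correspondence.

The usual approach bootstraps one metric over patients, which captures sampling noise but hides dependence on the metric. In human auditory fMRI, regression and representational similarity analysis (RSA) each give reproducible group-averaged assignments, yet agree only weakly. The gap's size in intracranial recordings isn't established, so check it.

1. Choose each contact's layer by cross-validated ridge regression, maximising noise-corrected explained variance. Take the regional median, giving one choice per patient.
2. Choose again by RSA, to vary the method. Z-score units and contacts, compute one minus Pearson correlation for every sound pair, and select the layer whose dissimilarities best match the region's by Spearman correlation.
3. Scale depths from 0 to 1, so that networks are comparable, and average over patients.
4. Across network-region pairs, correlate depths between patient halves for each metric, then between metrics. Agreement well below both reliabilities shows method dependence, which more patients won't cure.
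5. Test regional differences under each metric, paired within network, because conclusions must survive both. Report the shared ordering, and label exact layers by metric.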